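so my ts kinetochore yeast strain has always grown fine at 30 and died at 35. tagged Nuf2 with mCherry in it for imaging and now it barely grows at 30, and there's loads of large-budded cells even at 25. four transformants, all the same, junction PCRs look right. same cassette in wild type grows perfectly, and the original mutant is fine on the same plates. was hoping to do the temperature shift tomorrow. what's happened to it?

You've most likely made a synthetic sick combination. Nuf2-mCherry is slightly impaired, which wild type tolerates but your mutant kinetochore can't, so cells stall at the spindle checkpoint. Four matching transformants make a stray mutation unlikely.

I wouldn't use it tomorrow, since even 25 is no longer permissive.

- Shift the untagged mutant instead, alongside wild type, then fix and stain for tubulin and DNA. Start cultures at 25 tonight.
- For live imaging, tag a different subcomplex, such as Mtw1, or use Spc42-mCherry with a GFP-marked centromere to leave kinetochore proteins untouched.
- If you need Nuf2, try a longer linker and mNeonGreen.

Spot replacements beside the parent at 25, 30 and 35 before imaging, and distrust any fast-growing colonies from the sick strain, which are probably suppressors.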